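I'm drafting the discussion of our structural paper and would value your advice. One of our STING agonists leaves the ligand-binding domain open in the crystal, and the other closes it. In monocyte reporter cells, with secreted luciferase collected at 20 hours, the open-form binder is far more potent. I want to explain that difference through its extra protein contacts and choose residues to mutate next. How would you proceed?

First find out whether the difference you want to explain stays the same size. Your reporter sums output over the incubation, so a compound that acts slowly may still be moving its curve leftward when the other has nearly finished. You could end up assigning contacts to a number that depends largely on harvest time.

Obtain whole curves at 8, 20 and 24 hours in parallel, with both plateaus visible and enough dilutions for a hundredfold move. Divide each compound's early EC50 by its late EC50, then compare the logarithms of those shifts across independent runs. If they agree, use one ratio for that window. If they differ, report each ratio with its hour, add harvests to look for leveling, and assay your mutants at several times too.

Next, blot phospho-STING against a loading control over the first six hours, giving each compound its 20-hour EC80. Should the open-form binder lag, don't conclude that its conformation is responsible. Slowing through a partly inhibited STING assembly remains unproven, and a compound dosed so low may just bind or accumulate slowly.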